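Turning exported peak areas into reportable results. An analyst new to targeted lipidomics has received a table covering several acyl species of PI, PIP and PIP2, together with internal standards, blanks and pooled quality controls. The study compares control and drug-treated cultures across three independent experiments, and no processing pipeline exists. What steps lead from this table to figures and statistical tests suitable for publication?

Work through quality checks, normalization and statistics in that order, using an R or Python script that leaves the export untouched. First attach a sample sheet listing treatment, experiment, cell amount and injection order.

Inspect questionable integrations and plot internal standard areas in run order, investigating any below about half the median. Keep species that exceed blanks at least three- to fivefold and have pooled control CVs below 20 to 30% after standard correction. Fix these rules before comparing groups, and flag nondetects instead of entering zeros.

Divide each area by its class standard, subtract the blank ratio, multiply by the amount spiked and normalize to protein or cell number. These amounts are estimates because species respond differently. Sum the same species throughout for class totals, then calculate PIP/PI and PIP2/PI. A drug that lowers PI inflates both ratios, so check that the confidence interval for treated versus control PI excludes a shift that would alter your conclusion.

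Average replicate cultures within each experiment, giving n = 3. Run paired t tests on log values, or ANOVA with experiment as a block for several treatments. Make the class ratios your primary outcomes if PI is stable. Otherwise use amounts per protein or cell, calling the change undetermined if these are too noisy. Apply Benjamini-Hochberg correction to individual species. Test before scaling controls to 100%, which hides their variance.

Show all three paired points, fold changes with 95% confidence intervals and a species heat map. Report exclusions and whether positional isomers were resolved. With three experiments, a nonsignificant result can still conceal a substantial effect.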